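How can something pass inspection and still fail at its job?

Tiny channels cast in a water-softening plastic composite copy their mold faithfully. Sealing them takes soaking and heat, however, and they can then lose much of their depth. Measuring the open channels promises more flow than the finished device delivers.

Pancreatic precursors grown from stem cells can carry both standard identity markers yet yield few insulin-making cells, possibly because they have been partly patterned as intestine. Counting marked cells exaggerates the usable supply.

Both inspections stop short of the hardest requirement.

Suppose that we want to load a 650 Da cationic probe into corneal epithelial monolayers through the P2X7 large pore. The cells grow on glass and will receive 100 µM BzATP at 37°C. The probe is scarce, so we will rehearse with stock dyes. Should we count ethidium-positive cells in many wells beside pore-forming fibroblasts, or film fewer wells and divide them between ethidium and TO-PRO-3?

The first option uses an easy task to vouch for a harder one, so anything that manages only the easy task is counted as a success.

| Case | Encouraging sign | Real requirement |
|---|---|---|
| Channels | Depth after casting | Depth after sealing |
| Precursors | Identity markers | Insulin-making cells |
| Monolayers | Small dye enters | Bulky cation enters |

Counting alone could therefore commit the probe to cells that won't admit it. Ethidium uptake does not establish the large pore. In at least one corneal line, monolayers take it up about as often as fibroblasts do, though later, while excluding the larger TO-PRO-3.

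Take the second option. Test each dye in both cell types with vehicle, BzATP, and BzATP plus a selective antagonist. Image every few seconds for at least 20 minutes, comparing onset times as well as positive fractions. Move to a small trial of the probe only if both dyes enter the epithelial cells and the antagonist suppresses their uptake.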